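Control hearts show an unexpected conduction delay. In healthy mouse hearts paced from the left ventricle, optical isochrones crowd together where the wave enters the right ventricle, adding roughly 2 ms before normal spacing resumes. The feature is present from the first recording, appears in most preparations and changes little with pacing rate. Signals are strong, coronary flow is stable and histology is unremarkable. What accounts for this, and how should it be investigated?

The likeliest explanation is a timing artefact, especially if you mark activation at 50% amplitude. The right ventricular wall is thin, so later septal activation probably shows through, adding a slow second phase to the upstroke and delaying its midpoint.

First inspect unfiltered upstrokes, using a fast dye and rapid sampling (10 kHz works). If two-phase upstrokes coincide with the delay, retime the whole map by the peak Savitzky-Golay derivative, checking that it falls on the initial fast phase. A shrinking delay suggests artefact, and even a remaining millisecond may be spurious. To establish a real delay, record unipolar electrograms on either side and time their steepest downstrokes.

Real slowing can occur where the right ventricle joins the septum, because fibre orientation and wall thickness change abruptly. Foreshortening, a vessel or fat can also distort the map. Ischaemia or injury is unlikely, since either should worsen with faster pacing.

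Overlay the isochrones on an image of the heart, then rotate it so the junction faces the camera. Crowding caused by projection will spread out.

Next, pace from the right ventricle and then along the junction. A structural band should stay in place, vary with the direction of approach and largely disappear in sinus rhythm, when the Purkinje system activates both ventricles. Septal signal could behave similarly, so rely on the electrograms. If they confirm slowing, measure fibre angles in serial sections, which routine histology would not assess.

For the main study, measure velocity within each free wall and report the junctional delay separately with both timings. Where upstrokes have two phases, do not attribute it to conduction without electrical confirmation.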